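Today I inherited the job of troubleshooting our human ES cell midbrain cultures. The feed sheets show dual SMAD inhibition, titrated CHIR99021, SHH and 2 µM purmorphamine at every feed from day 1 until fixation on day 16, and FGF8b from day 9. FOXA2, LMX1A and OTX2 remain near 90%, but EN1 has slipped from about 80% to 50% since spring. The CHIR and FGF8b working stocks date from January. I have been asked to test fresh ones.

FOXA2 becomes widespread before Hedgehog stimulation has finished supporting EN1, so good FOXA2 counts can conceal an agonist withdrawn too soon. I would suspect that if purmorphamine had ended around day 7. Our sheets show it in every feed up to fixation, so there is nothing to extend.

I will test the stocks as requested. Sister wells will get the old reagents, fresh CHIR, fresh FGF8b or both fresh. I will fix them together, count EN1/LMX1A double-positive cells among all nuclei, and check that they retain OTX2.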